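Dear student,

Have you ever wondered what purification takes away? Clean trimers of the synaptic scaffold gephyrin, mixed in buffer with a shortened form of its partner collybistin, leave a sizing column unattached to it. Given brain lipids, the two assemble, probably because gephyrin can then make a self-contact that trimers suppress. True partners can look like strangers once their surroundings are gone.

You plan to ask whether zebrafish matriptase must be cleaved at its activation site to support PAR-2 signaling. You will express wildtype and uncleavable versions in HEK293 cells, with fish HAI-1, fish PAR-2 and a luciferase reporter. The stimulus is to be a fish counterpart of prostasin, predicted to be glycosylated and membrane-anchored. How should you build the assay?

Your proteins, too, belong at a membrane, which can hold weak partners close and suitably aligned. Making a soluble prostasin would resemble putting gephyrin in plain buffer: the mutant might fall silent, and you would report a need for cleavage that doesn't exist.

I can only suspect this for fish. With mammalian proteins, however, soluble prostasin stimulates wildtype matriptase and gives a false negative with zymogen-locked R614Q. Coexpress anchored prostasin and that mutant roughly matches wildtype, probably because the proteases now share a membrane.

Adding lipids, as for gephyrin, wouldn't replace a missing anchor, so clone the full-length prostasin with its anchoring signal. Start with 100 ng each of prostasin, matriptase, HAI-1 and PAR-2 plasmids per well of a 24-well plate. Test both matriptases against active prostasin, inactive prostasin and empty vector. Run mammalian R614Q with its own anchored prostasin alongside, and troubleshoot any failure of that pair before interpreting a silent fish mutant.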